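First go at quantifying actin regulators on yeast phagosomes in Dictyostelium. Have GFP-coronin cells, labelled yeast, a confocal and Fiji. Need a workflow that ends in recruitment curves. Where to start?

Start with live movies of single uptake events, aligning each to cup closure. Settle cells on glass in LoFlo or phosphate buffer at about 22°C and add roughly five yeast per cell. Image both channels plus transmitted light every 3 to 5 seconds for 10 minutes, using low laser power and avoiding saturation. A thin agar overlay keeps phagosomes in focus.

In Fiji, threshold and track the yeast, then measure GFP in a band about 0.5 µm wide around it in each frame. Subtract cell-free background and divide by similarly corrected cytoplasmic GFP to compensate for expression and bleaching.

Plot that ratio against time, expecting coronin to fall within a minute or two of closure. Collect 10 to 20 events on each of three days, and average the daily curves.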